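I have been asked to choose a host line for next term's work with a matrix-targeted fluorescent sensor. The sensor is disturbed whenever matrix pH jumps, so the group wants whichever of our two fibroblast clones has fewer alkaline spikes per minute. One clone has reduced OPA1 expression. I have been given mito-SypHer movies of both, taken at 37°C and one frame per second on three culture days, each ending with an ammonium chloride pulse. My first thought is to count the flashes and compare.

The low OPA1 makes me pause. A flash is the pH response to a brief depolarization, and cells short of OPA1 can keep depolarizing while seldom flashing. If I were comparing electrical activity, I would have to record TMRM alongside SypHer, find the drops in TMRM, and score what fraction came with a flash.

But what disturbs our sensor is the pH jump. A depolarization that leaves pH alone has no bearing on the choice I was asked to make. SypHer measures the very thing we care about, so I will simply count flashes.

1. I will check the ammonium chloride response in both clones, so that a probe with little range cannot pass for a quiet matrix. I will also make sure the cells look healthy.
2. I will hide the clone labels, subtract background, and express each mitochondrial trace relative to its own baseline.
3. I will derive a threshold from baseline noise, using one rule throughout, since there is no universal cutoff. Flashes last several seconds, so our frame rate should catch them.
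4. I will mark transient rises before the ammonium chloride addition, count any region that brightens together once, and reject movement and focus shifts.
5. I will divide each cell's count by the minutes scored, including cells with no flashes.
6. I will average by clone within each culture day and report the difference with its uncertainty. If one clone is consistently lower, I will recommend it.

Labs have had mixed results on how OPA1 affects flashes, so I will not presume the winner, and I will check that the ranking holds on all three days. My summary will give alkaline spikes per cell per minute. The movies I already have are enough for that.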